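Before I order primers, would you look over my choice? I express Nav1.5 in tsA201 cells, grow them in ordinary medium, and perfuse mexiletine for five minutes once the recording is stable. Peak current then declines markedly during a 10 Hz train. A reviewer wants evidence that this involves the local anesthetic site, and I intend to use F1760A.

Go ahead with F1760A. It can mislead when the question is why current grows after many hours of incubation, and Y1767A would then come first. Your cells see the drug for only five minutes, so you are measuring acute use-dependent block, for which F1760 is the main determinant.

Run identical trains on wild type and mutant, before and during perfusion, from a potential that gives both full availability. Divide the last peak by the first and compare the drug-induced decline between constructs. Expect much less decline in F1760A.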